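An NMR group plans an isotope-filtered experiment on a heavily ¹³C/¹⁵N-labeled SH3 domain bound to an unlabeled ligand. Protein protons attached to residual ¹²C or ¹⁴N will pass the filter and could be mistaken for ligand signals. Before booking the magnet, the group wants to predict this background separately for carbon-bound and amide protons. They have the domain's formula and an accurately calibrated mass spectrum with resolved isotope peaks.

Under uniform labeling, each carbon is heavy with probability c and each nitrogen with probability n, so the background fractions are 1 − c and 1 − n.

Joining independent groups of atoms multiplies their probabilities, p and q, and adds their masses. Each nominal mass therefore has abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P. Repeating this builds the spectrum, as emass does.

Each missing carbon label subtracts 1.0033548 Da, and each missing nitrogen label subtracts 0.9970349 Da. Their difference, 6.3 mDa, is about 1 ppm of this domain's mass, which sets the accuracy required. MATLAB's isotopicdist with only its abundances edited can err by over fifteen times that, so use direct centroids. That estimate rests on little evidence, but any simulator can be checked at 100% by adding all the shifts to the unlabeled monoisotopic mass.

Now scan c and n to 0.1 percentage point, scale both maxima to 100, and match within 1 ppm, treating absent peaks as zero. A compact interior minimum in intensity RMSE, below about 10, gives both background fractions.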